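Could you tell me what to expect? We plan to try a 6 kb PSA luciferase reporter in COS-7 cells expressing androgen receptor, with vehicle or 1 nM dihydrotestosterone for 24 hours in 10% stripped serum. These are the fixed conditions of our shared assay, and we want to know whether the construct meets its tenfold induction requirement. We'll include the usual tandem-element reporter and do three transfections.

A customary dose applied to a new target can hide a capacity that needs more input. Standard agar, for instance, can supply too little ammonium to reveal bacterial mutants that assimilate it by a less efficient route. Similarly, PSA can look dead at 1 nM, where tandem elements respond well, despite strong induction at 10 nM.

But that misleads only if you extend the verdict to other doses. You are asking about performance at exactly 1 nM, so a flat result would be a true answer.

Expect one- to twofold induction, short of your requirement. Labs differ, and your planned run is the check. Go ahead unchanged, and accept or reject the construct on that result.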